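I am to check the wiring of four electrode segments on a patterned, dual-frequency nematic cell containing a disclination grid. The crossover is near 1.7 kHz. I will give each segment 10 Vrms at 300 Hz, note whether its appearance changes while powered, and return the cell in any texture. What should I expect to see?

This resembles an attempt to erase a trapped state by overpowering it, which can leave the state able to recover. Indeed, the grid may partly return after low-frequency drive, probably from surviving structure. If I needed a clean texture afterwards, I would sweep down through crossover first.

But my answer is collected while the voltage is on, and later regrowth cannot change whether a segment responded. At 300 Hz the dielectric anisotropy is positive, so each connected segment should change visibly as its director rises. I will apply the drive directly, watch between crossed polarizers, and trace the leads of any segment that stays unchanged.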